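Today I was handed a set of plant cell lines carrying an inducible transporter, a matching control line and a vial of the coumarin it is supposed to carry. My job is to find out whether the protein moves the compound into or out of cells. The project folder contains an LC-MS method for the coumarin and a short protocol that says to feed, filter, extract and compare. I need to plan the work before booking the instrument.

What will the cells do with the coumarin once it is inside? They will probably attach sugars and store the products, which the existing method would miss. That could reverse my answer, because an exporter can leave cells with more free coumarin while greatly depleting their larger glycoside pool. I therefore need to account for every form on both sides of the membrane.

First, I will compare fed and unfed control cells by LC-MS to establish the background and find derivatives. I will look for gains of 162.053 Da per hexose, allowing for several isomers. If metabolism proves negligible, the parent in cells and medium will be enough.

Next, I will feed all lines at equal density after identical induction, controls included. I will filter and immediately freeze both fractions. The protocol never mentions keeping the medium, so I must add that.

I will extract the cells in acidified methanol and quantify parent and conjugates in extracts and media. That means ordering a glycoside standard, since I cannot assume glycosides respond like the parent.

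Then I will convert everything to moles per incubation and add up the forms to get C for cells and M for medium. The deciding number is the retained fraction, C/(C + M). I also need recovery, (C + M)/amount added, because uneven losses could pass for transport.

Lower retention than the control, with more in the medium, will support net export, and the reverse will support import. If only the free-to-conjugate ratio shifts, I will suspect metabolism or compartmentation.

As cross-checks, I can compare the protein's plasma membrane enrichment over microsomes with that of H⁺-ATPase, where weaker enrichment would hint at an internal pool. If silenced plants exist, losing an exporter should reduce root secretion and increase stored conjugates.

I will leave open which form is carried. That needs a cell-free system such as liposomes.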